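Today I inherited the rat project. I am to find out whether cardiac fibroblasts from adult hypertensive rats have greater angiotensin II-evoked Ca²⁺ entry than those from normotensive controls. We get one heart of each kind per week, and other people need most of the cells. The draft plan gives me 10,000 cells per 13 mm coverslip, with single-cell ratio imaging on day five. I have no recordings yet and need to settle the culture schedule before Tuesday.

My first concern is the area those cells will cover. Dividing 10,000 by πd²/4 gives about 75 cells/mm² for the whole coverslip. Adult mouse cardiac fibroblasts kept that sparse become myofibroblast-like, release less Ca²⁺, and can lose entry altogether. If rat cells behave similarly, I could end up comparing two flat lines.

A 5 mm spot would give me about 500 cells/mm², comfortably above the working target of 300. That target has thin support even in mice, so I must verify it in rats.

I'll pre-plate each non-myocyte fraction in 10% serum, scaling up from the 25 cm² flask used for a mouse heart, and change the medium at two hours. After 24 hours, I'll trypsinize for about three minutes, wash, count, and make a suspension of 1,000 cells/µL.

The crucial move is to leave 10 µL standing on dry glass, no more than about 6 mm across. It gets one to two hours in the humidified incubator, with no drying, before I ease in 1–2 mL of medium. At least 24 hours before imaging, I'll swap serum for 0.01% bovine serum albumin.

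Outlining will be awkward, but small regions inside individual cells will do. I'll stay away from the thin edge. Controls should give a short peak to 100 nM angiotensin II without Ca²⁺, followed by a smaller, lasting rise when I restore 2 mM.

In the first week, I'll include a density series, count nuclei per area, and stain sister coverslips for α-smooth muscle actin. The stain indicates cell state without proving what weakens signaling. Crowding also cannot guarantee a response, since TGF-β can blunt it in dense cultures.

Finally, I'll compare strains at equal culture age and measured density. Otherwise, faster growth in one strain could look like greater channel activity.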